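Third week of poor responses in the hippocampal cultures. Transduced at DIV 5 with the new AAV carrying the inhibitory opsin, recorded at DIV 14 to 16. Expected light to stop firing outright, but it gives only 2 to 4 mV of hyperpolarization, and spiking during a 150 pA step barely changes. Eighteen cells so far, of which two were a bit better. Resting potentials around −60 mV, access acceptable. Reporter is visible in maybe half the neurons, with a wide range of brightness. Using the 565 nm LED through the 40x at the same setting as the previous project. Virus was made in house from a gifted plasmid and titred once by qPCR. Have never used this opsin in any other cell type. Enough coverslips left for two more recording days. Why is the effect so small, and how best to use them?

My best bet is too little opsin in the membrane, given the patchy reporter and only 9 to 11 days of expression from an unproven prep. Next is the light, since I inherited the setting and 565 nm would barely drive a blue-shifted opsin such as GtACR2. If it is a chloride channel, a reversal potential near rest could explain the small hyperpolarization, but a large conductance should still shunt spiking.

Before using any coverslips, I'll look up the action spectrum, check the filter cube and measure power under the 40x. I want roughly 1 to 5 mW/mm² for a channel, or 10 to 20 for a pump. I'll also send the plasmid for sequencing, check whether the two better cells were the brightest, and transfect HEK cells with it, provided the promoter works there and it isn't Cre-dependent.

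On day one, I'll patch the brightest healthy neurons in voltage clamp and give 500 ms pulses at several intensities, with both 565 nm and blue light, holding at −80, −60 and −40 mV. Across roughly 200 MΩ, my present effect is only 10 to 20 pA, far short of the 150 pA step. A large current with brighter or bluer light means illumination was the problem. A large current that reverses near rest points to chloride, which calls for an internal with about 5 mM. Small currents throughout mean poor expression, or poor trafficking if a fused reporter sits in intracellular clumps.

I'll hold day two until DIV 19 to 21 if the cultures stay healthy, then use the best light on steps just above rheobase, interleaving light and dark trials.

If currents are still small, the HEK cells decide the next move. Good currents there would send me to a fresh prep or a three- to tenfold higher dose, with trafficking signals added if the protein is retained. Poor currents there too would make me switch to an established opsin such as stGtACR2, with blue light.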